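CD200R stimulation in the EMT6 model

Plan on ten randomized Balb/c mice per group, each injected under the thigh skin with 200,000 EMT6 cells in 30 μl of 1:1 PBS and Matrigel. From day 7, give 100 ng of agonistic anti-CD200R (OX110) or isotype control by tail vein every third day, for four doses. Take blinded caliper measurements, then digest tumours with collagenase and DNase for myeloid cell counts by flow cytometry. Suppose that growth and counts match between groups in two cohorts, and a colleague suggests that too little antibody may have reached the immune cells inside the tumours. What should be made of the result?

Matching growth and myeloid counts in two randomized, blinded cohorts would seem to show that stimulating CD200R has no effect on EMT6 tumours. That reading requires the antibody to have engaged its receptor, so the colleague's suggestion deserves a calculation.

A 100 ng dose in a 20 g mouse is 5 μg/kg, roughly a thousandth of the 100 μg or so commonly used for antibodies in vivo. In about 1 ml of plasma, it gives a peak of roughly 0.7 nM before any distribution or clearance. Tumour concentrations are usually only a fraction of those in plasma. The dose also amounts to only about 400 billion molecules, and CD200R-bearing myeloid cells in blood, spleen and liver could capture much of that first. An agonist need not saturate its receptor, but meaningful occupancy within the tumour cannot be assumed at this level. Repeating the cohort only repeats the same low exposure.

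The objection holds. The result shows that this regimen had no detectable effect, and leaves the role of CD200R open. First check whether 100 ng was a unit error for 100 μg. Then run a dose range up to about 100 μg, measuring receptor occupancy on tumour myeloid cells and a functional response such as suppressed cytokine production. Unchanged growth with confirmed engagement would be an informative negative result.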